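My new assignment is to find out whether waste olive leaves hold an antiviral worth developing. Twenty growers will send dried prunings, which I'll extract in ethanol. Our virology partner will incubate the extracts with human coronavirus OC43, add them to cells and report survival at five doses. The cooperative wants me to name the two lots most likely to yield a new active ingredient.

Survival alone can't tell me which lots contain something new. Extracts like mine often carry pheophorbide A from degraded chlorophyll, and a few tenths of a percent can account for all the protection in a SARS-CoV-2 pre-incubation assay. Not every lab sees the same thing, so I want a direct answer for OC43.

I'll quantify the pigment in the leading lots by HPLC at 650 nm and send our partner pure compound covering those concentrations. It responds to light, so it must be handled alongside the extracts, with an extra plate kept strictly dark. Weaker protection on that plate means fixing the lighting for later runs.

Should the compound be inactive with routine handling, the survival ranking stands. Otherwise I'll try ranking by what it leaves unexplained. That takes a standard curve from three independent runs, read at dose × pigment mass fraction, using non-toxic doses where the prediction isn't saturated.

I'll then nominate lots giving over 80% protection with a repeatable excess that stays significant after multiple-testing correction, even if they contain plenty of pigment.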